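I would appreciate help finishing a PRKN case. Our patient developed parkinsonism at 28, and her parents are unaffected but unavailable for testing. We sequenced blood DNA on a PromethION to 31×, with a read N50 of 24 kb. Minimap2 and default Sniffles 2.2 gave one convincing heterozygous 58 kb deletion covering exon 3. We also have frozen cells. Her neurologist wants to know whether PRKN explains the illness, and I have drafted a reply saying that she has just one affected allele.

Change the draft to "genotype undetermined". Sniffles can get this deletion exactly right and still miss a larger one on the opposite allele. For candidates longer than 50 kb, it compares depth in the middle with depth in the flanks. Losing one copy should give 0.5, and the default ceiling is about 0.66, so coverage fluctuations can remove a true call.

1. Start with depth, which matters most. Plot it across PRKN and a few megabases in each direction, choosing bins wide enough that a 50% shift would stand out in normal regions. Calculate copy number as 2 × local depth / diploid baseline. Look for stretches with one, three or four copies.

2. Run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the two call sets. This can bring back a filtered deletion. The settings are permissive, so check every addition against depth and junction reads.

3. Evaluate large gains by depth or optical genome mapping. They can stay uncalled after relaxed filtering and NGMLR realignment. An overlapping call may be many times too long, so accept it only if its ends match the depth steps.

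4. Phase any second variant. MLPA cannot do this, and losses of adjacent exons on opposite alleles can look like one deletion. If your reads cannot link the variants, use the frozen cells for optical mapping, aiming above 100× with a molecule N50 over 230 kb. Keep the sequencing breakpoints, as optical positions can be several kilobases off.

5. Report compound heterozygosity if two pathogenic variants lie in trans. Report a single heterozygous deletion only if all other exons have normal dosage and both relaxed and small-variant calling yield no credible second variant.

This advice rests on few samples, and the miss and false-positive rates are unknown. Run a known positive alongside hers, particularly if you change caller or version.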